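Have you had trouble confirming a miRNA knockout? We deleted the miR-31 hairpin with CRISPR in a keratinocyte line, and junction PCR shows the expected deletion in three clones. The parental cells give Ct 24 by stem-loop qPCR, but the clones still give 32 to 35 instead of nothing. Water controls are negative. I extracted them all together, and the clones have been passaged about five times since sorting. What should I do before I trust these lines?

Your clones are probably true knockouts. A shift of 8 to 11 cycles leaves under 0.5% of the parental signal, and stem-loop assays often give late background in real RNA even when water is clean. Carryover from the parental sample during extraction is the next suspect, followed by a few surviving wild-type cells. Leftover miR-31 should have diluted away over five passages.

First, confirm that no hairpin remains, because junction PCR only proves that one allele was deleted. Run a PCR with a primer inside the deletion, using parental DNA diluted 1:100 and 1:1,000 in non-human DNA as sensitivity controls, and sequence the junctions. A strong internal band means a retained, inverted or relocated copy, so choose another clone. A faint one suggests mixed cells, so reclone.

Then extract the clones again without the parental cells, alongside an extraction blank, and include no-RT controls. If the signal disappears, it was carryover. If it persists at a similar level in RNA from a miR-31-negative line, such as Jurkat, it is assay background.

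With no internal band and only background signal, I would use all three clones. If doubt remains, a miR-31 sensor reporter or small RNA sequencing should settle it. Freeze early stocks now, and check expression of the host gene, MIR31HG, since the deletion could affect it too.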